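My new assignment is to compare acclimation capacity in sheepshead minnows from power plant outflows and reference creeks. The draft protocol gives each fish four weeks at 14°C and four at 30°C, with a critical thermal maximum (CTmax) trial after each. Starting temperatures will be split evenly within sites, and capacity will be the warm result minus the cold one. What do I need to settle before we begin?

The cold month worries me. Mummichogs acclimated and tested warm first end it with CTmax about 1°C above that of cold starters, possibly through sluggish reacclimation. Warm values are not detectably affected, so balancing cannot cancel this. Our minnows' capacities could likewise depend on sequence.

For each habitat, I'll keep 15 fish cold, put 15 matched fish through the full warm-first protocol, and test them cold together. Unless the confidence intervals exclude gaps big enough to blur our comparison, I'll try eight cold weeks first for everyone, with constant-temperature controls.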